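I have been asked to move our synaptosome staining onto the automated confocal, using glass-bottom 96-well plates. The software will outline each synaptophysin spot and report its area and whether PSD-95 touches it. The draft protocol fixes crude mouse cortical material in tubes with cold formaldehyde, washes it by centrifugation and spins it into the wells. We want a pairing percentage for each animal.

Suspended synaptosomes clump in formaldehyde, even when the exposure is short, chilled and ended with glycine. My software would read two unrelated particles stuck together as one synapse, and an area cutoff would remove only the big clusters.

So the fixative has to change. I will take up the material in ice-cold PBS, pass it once through a 27-gauge needle and give it 10 minutes in 2 mM ethylene glycol bis(succinimidyl succinate), or EGS, from a fresh stock in dry DMSO. Then 50 mM glycine, pH 7.0, for 30 minutes at 4°C will inactivate the excess permanently.

I can drop the plate spin too. These particles are negatively charged and will attach to polylysine-coated wells during an hour of standing, after which I can wash them in place.

Pelleting and waiting aggregate even unfixed material, so I should process small batches promptly. Every plate will get VGLUT1/VGAT control wells. Those markers seldom share a terminal, so if many spots carry both, I cannot trust that plate's pairing percentages.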